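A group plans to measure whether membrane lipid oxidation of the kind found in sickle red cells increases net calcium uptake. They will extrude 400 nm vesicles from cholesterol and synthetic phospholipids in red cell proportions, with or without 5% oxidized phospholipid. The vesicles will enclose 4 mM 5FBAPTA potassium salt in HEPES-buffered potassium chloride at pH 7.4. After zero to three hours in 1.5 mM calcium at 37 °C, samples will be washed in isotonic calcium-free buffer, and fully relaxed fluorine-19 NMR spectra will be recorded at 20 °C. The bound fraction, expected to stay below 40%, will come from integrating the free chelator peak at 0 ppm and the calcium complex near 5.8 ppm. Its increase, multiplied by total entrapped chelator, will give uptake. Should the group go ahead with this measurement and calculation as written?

I picture the oxidized vesicles showing a faster-growing peak at 5.8 ppm, and wonder whether anything but calcium entry could put it there. Calcium stuck to the outer surface cannot reach the chelator. Escaped chelator would bind external calcium and give the same signal, but the wash removes it. Calcium present from preparation appears at time zero and subtracts out, and this defined system has no hemoglobin or appreciable supply of competing metals.

Could real uptake disappear before I measure it? The dissociation constant is below about 1 µM, and at 40% bound, free calcium is 0.4/0.6, or two thirds, of that value. Bound calcium is then 0.4 × 4 mM = 1.6 mM. Virtually everything that enters is therefore captured, leaving little to bind the inner leaflet or drive efflux during washing. The inward gradient also stays essentially constant during incubation.

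I might worry that charge buildup would stall entry, but chloride, potassium and proton equivalents generally cross bilayers more readily than calcium and can compensate. A few very leaky vesicles could saturate while the average stays low, though that should show up as an early plateau in the planned time course.

Next I ask whether the areas represent amounts. Free and calcium-bound 5FBAPTA exchange slowly enough at 20 °C to give separate peaks, and full relaxation removes bias from differing relaxation times. At buffered pH 7.4, protonation of the chelator is minor.

That leaves the multiplier. Substantial chelator loss from oxidized vesicles would distort it, but a large molecule carrying four negative charges should cross far less readily than calcium. Its escape would need sizable pores or rupture, which I would not expect in cholesterol-rich, osmotically balanced membranes with 5% oxidized lipid. Nor is 1.5 mM calcium likely to fuse vesicles with red cell levels of phosphatidylserine.

I would go ahead as written. I am confident that the calculation will measure net uptake, and I expect, with less certainty, that oxidation will increase it.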